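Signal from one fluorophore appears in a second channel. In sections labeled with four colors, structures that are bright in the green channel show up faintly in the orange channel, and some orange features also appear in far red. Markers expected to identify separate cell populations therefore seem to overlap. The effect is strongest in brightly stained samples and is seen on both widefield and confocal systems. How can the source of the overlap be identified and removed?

The likeliest cause is spectral bleed-through, because the emission tails of bright dyes extend into the next, longer-wavelength channel.

1. Image single-stained and unstained sections in all four channels at the experimental settings. A faint copy of a single stain in its neighboring channel confirms bleed-through. Signal in the unstained section is autofluorescence, often from blood cells or lipofuscin.
2. On the confocal, scan sequentially with one laser on at a time, and narrow the detection windows, for example to 500 to 540 nm for green and 575 to 620 nm for orange. On widefield, use single-band filter sets with bandpass emission filters.
3. Titrate down the brightest stains so that neighboring channels need similar exposures. Give the weakest marker a bright dye and avoid saturation.
4. If overlap appears only with combined staining, test antibody cross-reactivity by omitting each primary in turn while keeping all secondaries. Use highly cross-adsorbed secondaries, especially when combining mouse and rat primaries.

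If bleed-through persists, choose better-separated dyes, such as Alexa Fluor 488, 568 and 647 with DAPI, or apply linear unmixing using the single stains as references. Placing the two markers that most need distinguishing in green and far red gives the safest comparison. Before scoring double-positive cells, confirm that each single stain leaves the other channels at background.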